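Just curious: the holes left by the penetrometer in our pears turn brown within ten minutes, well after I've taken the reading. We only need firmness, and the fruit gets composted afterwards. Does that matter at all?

No, it doesn't matter at all for your firmness readings. The probe ruptures cells, which lets the enzyme polyphenol oxidase mix with the pear's phenolic compounds and oxygen from the air, producing brown pigments just as in a sliced apple. You recorded the force as the tissue broke, before any of that developed.

Ten minutes is perfectly normal. Some pears brown faster than others because cultivars and ripeness stages differ in phenolic content and enzyme activity, so the colour isn't a useful guide to firmness. Carry on as you are and compost the fruit as usual. Just rinse and dry the tip and wipe the shaft when you finish, since dried juice can make the plunger stick.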